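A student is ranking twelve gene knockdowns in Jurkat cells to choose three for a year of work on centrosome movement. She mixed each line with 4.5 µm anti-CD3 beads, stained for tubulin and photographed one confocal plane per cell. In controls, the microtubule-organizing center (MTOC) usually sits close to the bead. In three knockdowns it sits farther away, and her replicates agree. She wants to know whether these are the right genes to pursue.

**1. What else could produce her ranking?**

Jurkat cells can efficiently engulf these beads, and an internal bead may neighbor the MTOC without any surface synapse. A knockdown that reduces uptake could therefore mimic a polarization defect. Replicates would repeat that bias.

**2. Which experiment should decide the shortlist?**

She should use a flat surface. She incubates cells with mouse anti-CD3 (1 µg/ml, 20 minutes, on ice), then plates them on anti-mouse IgG-coated glass for 15 minutes at 37°C. After fixation and staining with phalloidin and rabbit anti-tubulin, she collects z-stacks of random fields and scores every cell, at least 70 per line. A polarized MTOC is centered and at the glass in both xz and yz views.

**3. Could beads still serve, perhaps for validation in primary T cells?**

They could if uptake proves rare. Its frequency in Jurkat cells and the resulting bias are unmeasured, and primary cells also engulf beads. She should count uptake in membrane-stained z-stacks, score only confirmed external beads and move to glass if engulfment is common.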